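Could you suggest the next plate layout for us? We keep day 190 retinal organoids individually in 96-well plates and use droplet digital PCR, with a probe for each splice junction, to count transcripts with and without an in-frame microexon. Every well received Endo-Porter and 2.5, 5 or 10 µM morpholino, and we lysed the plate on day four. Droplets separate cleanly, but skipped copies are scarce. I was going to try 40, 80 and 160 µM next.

Every organoid was lysed on day four, when skipping in mature retina may only be starting. Your proposed concentrations risk toxicity, which begins near 25 µM. Hold at 10 µM and assign columns to harvests at weeks one through four. Assign rows to single or weekly dosing, each with matched control oligo. From copy concentrations, calculate 100 × skipped / (skipped + full-length). Anticipate about a third, or over half with redosing, at the final harvest. That forecast is thinly supported, so keep spare wells to follow a continuing rise.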